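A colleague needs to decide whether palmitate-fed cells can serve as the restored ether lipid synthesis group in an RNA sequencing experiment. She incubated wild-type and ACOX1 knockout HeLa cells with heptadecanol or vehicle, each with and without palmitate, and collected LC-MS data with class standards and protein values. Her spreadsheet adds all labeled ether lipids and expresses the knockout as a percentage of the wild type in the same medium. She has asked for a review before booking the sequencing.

That percentage would count a decline in the wild type as recovery in the knockout, because palmitate markedly lowers wild-type ether PC labeling. The total also understates the knockout's own fold recovery. When peroxisomal beta-oxidation is missing, palmitate restores ether PE almost fully while ether PC does not move.

She should rebuild the sheet with PE(O-39:7) as the deciding marker and PC(O-37:4) in a separate column. For each, abundance is (marker area / class standard area) × standard amount / mg protein, in arbitrary units. Subtracting the matched sample without heptadecanol gives synthesis. She should then ask whether palmitate raises the knockout's own PE value, and how close it comes to both untreated and supplemented wild type. Other labeled ether PE species should agree.

If PE recovers and PC does not, she can book the run but should describe the group as having restored ether PE synthesis only. This pattern is established for just one dose and time, so she should check both classes under the conditions she will sequence.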